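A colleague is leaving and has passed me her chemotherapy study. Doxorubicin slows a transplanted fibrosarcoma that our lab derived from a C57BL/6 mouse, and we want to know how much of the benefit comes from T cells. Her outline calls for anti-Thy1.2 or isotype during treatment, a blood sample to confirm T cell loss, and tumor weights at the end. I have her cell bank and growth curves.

Thy1 is also found on fibroblasts, so this sarcoma might carry it. If the antibody restrains the tumor while eliminating T cells, the effects could cancel, and I would wrongly decide that the drug needs no immune help. The isotype group and blood counts would look reassuring throughout.

My first and most important task is therefore to stain the banked cells with the very clone we would inject. I need live-cell gating, blocked Fc receptors, an isotype and a spleen sample that stains positive. I also need cells from untreated tumors, with host cells excluded, in case expression appears in the animal.

Next comes antibody versus isotype without doxorubicin. Any slowing is independent of chemotherapy, although removing regulatory T cells might explain it. Seeing it again in T cell-deficient mice would point toward action on the sarcoma.

A positive stain changes the design. My preference is a Thy1 knockout tumor, checked for normal growth, retained drug response and loss of the direct antibody effect. Otherwise, I can compare deficient hosts with and without negatively selected T cells, bearing in mind that priming may differ. Either route needs validating here. Moving the injections before implantation would not be a dependable fix, since antibody may still be circulating.

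A negative stain lets me run four groups, pairing drug or vehicle with antibody or isotype, and tune dosing to measured depletion. For each antibody condition, drug benefit is mean log tumor weight with vehicle minus that with drug. Benefit with isotype minus benefit with depletion estimates the contribution of Thy1-positive host cells. Depleted vehicle mice must still have readily measurable tumors.

That calculation won't rescue a susceptible tumor, because direct killing changes the burden that immunity faces. Until I exclude it, an intact or improved drug response leaves the question open.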